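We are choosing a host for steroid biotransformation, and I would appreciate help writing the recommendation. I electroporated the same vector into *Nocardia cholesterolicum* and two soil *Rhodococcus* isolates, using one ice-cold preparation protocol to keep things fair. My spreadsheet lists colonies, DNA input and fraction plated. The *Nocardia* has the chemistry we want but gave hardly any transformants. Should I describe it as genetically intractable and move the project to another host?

Postpone that decision, because identical handling may have handicapped your preferred host. *N. cholesterolicum* can aggregate during ice-cold washing and then transform badly, so your ranking may partly measure which organism stays dispersed in the cold.

First, regrow each candidate and divide it before any icing. Put one portion through your current washes. Give the other three room-temperature water washes, followed by one in room-temperature 10% glycerol.

Next, look for aggregates by microscopy. Equalize the densities within each pair, cool the finished suspensions for the same time, and electroporate them identically alongside DNA-free controls.

Then calculate transformants per microgram as colonies ÷ (µg DNA × fraction plated), and verify colonies by PCR. Avoid ranking by transformants per survivor, since an entire aggregate registers as one survivor.

Finally, repeat on separate cultures and judge each host under the washes that suit it. The benefit is known from only one strain and its size is uncertain, so base the recommendation on your own numbers. If you need only a few constructs, even a modest yield would let you keep the *Nocardia*.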